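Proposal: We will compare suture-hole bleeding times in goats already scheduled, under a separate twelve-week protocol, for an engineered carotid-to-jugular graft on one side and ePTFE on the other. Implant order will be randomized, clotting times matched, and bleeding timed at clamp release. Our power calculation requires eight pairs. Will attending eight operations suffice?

Review: Using both of the head's main drainage routes raises the possibility of dropout, because obstruction on one side can no longer be relieved by the other. Either graft material can narrow a goat's jugular within about four weeks, and bilateral narrowing can end in brain edema and euthanasia. Labs report conflicting experience, so those running long studies should favor single grafts and check both veins by imaging.

That may well affect these goats. To distort your comparison, though, it would have to act before you took your measurements. Stenosis needs weeks of tissue growth, whereas your last reading comes before the incision is closed. Even an animal lost later will have supplied a complete pair. Attend the eight operations and run the paired analysis as proposed, with no extra enrollment.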